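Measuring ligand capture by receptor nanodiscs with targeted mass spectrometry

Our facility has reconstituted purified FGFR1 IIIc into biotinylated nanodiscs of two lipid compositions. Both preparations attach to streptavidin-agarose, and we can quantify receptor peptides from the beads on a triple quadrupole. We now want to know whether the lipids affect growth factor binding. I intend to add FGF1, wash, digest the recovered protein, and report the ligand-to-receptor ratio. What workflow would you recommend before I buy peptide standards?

Best answer: Build the assay around FGF2 and buy standards for that. Streptavidin-agarose can retain a lot of FGF1 on its own, and the spectrometer cannot tell whether a peptide came from ligand on the support or on the receptor. A shared background would make your two preparations look more alike than they are. It is tempting to expect worse from FGF2 because it is more basic, but it can be recovered from this resin in a receptor-dependent way.

I would work in this order:

1. Load each preparation onto equal volumes of equilibrated resin for an hour at 4°C, then rinse away unbound discs.
2. Set up the same volume of empty beads. Also prepare beads with receptor-free discs of each composition, since lipids may retain ligand too.
3. Incubate each sample with 5 µg FGF2 for another hour at 4°C. Added heparin is unnecessary.
4. Wash all samples alike. The established wash for lysate-derived receptor is 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.3% Nonidet P-40, followed by PBS. Detergent can disrupt nanodiscs, so pilot a detergent-free version for your lipid comparison.
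5. Elute in Laemmli buffer, run the protein briefly into a gel, digest it, and quantify FGF2 and FGFR1 peptides.
6. Confirm that the controls hold much less FGF2 than receptor beads. If they do not, adjust resin volume and wash number, because subtracting a dominant background is unreliable.
7. Report (sample FGF2 − matched control FGF2) / recovered FGFR1.

Repeat with a dilution series before concluding that lipids make no difference. Five micrograms in 500 µL is around 600 nM, which may saturate both preparations.

The FGF1 effect is sparsely documented and may not occur with other supports, blocked beads or smaller doses. You can check your own resin by incubating it with FGF1 alone and analyzing the eluate.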